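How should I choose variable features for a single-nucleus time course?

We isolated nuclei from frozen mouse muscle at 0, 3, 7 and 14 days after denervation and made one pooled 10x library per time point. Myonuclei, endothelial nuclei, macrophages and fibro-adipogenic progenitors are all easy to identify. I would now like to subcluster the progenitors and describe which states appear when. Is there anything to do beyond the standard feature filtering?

Most people filter out mitochondrial, ribosomal, sex and dissociation genes, but those categories miss some genes that track the library. In mouse droplet data, Cmss1 and Cdk8 can be high in every cell type from one preparation. If that happened on day 7, you could mistake it for a transient progenitor state.

Go back to the full object and compare each later library with day 0 within each major cell type. Note every gene whose log2 fold change is above 1 in all types, or below -1 in all types. When myonuclei, macrophages and endothelium share a few functionally unrelated changes, suspect the library. Retain recognizable programs, such as interferon signaling.

Take those suspects, plus Cmss1, Cdk8, Gm42418 and Malat1, out of the variable features before scaling and PCA. Check the names against your reference and leave the count matrix alone. Then see which states persist with and without the exclusions.

These four are listed on observational grounds and may be harmless in your data. You would need replicate libraries to firmly attribute a change to time.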